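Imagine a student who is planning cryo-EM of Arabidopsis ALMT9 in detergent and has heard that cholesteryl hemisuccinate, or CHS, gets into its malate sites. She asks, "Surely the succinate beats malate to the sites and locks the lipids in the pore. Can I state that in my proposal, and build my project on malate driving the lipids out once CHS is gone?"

She can offer that as a hypothesis, but she can't state it as the mechanism. Here is what she can say outright. CHS succinate occupies malate sites at both ends of the pore. With CHS present, you get the same plugged classes in 10 mM malate as in none. Take it away, and in malate you also recover two unplugged classes, though upward of two thirds of particles keep their plug.

Now, does occupying a site mean trapping a lipid? That link hasn't been demonstrated. Some of the gain could come from better resolution and more searching classification. And finding a class in malate doesn't show that malate produced it.

So her project should begin by asking whether unplugging depends on malate. She should exclude CHS throughout, extracting with 2% dodecyl maltoside and exchanging into 0.005% lauryl maltose neopentyl glycol. She should symmetry-expand the particles and classify them repeatedly without alignment, reading the pore and fenestrations. Her first aim will be to do exactly that at both 0 and 10 mM malate, with equal processing.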